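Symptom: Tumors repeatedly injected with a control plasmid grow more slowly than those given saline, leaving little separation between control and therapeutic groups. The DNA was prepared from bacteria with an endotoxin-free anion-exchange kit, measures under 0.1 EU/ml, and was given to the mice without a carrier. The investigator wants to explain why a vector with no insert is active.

Extract both plasmids three times with Triton X-114 before blaming CpG motifs, because kits can leave immunostimulants that endotoxin assays miss. Each round, mix in 0.03 volumes of TE-equilibrated detergent, ice for 15 minutes, hold at 37°C for ten, and spin at room temperature (400 × g, two minutes), keeping the upper phase. Finally, precipitate, wash, and redissolve the DNA. Evidence is thin, so compare growth under saline, unextracted vector, and extracted vector from one batch. Lost activity implicates a contaminant, whereas persistent activity suggests the DNA itself.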